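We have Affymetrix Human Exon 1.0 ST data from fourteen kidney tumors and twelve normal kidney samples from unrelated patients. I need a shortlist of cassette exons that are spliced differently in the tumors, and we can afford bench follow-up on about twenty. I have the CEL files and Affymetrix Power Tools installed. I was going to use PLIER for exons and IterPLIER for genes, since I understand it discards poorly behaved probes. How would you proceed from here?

Use RMA for both levels, as that choice matters most. You will be calculating a splicing index, SI = ΔE − ΔG, from the tumor-minus-normal differences in log2 exon and gene signal. IterPLIER tends to inflate ΔG relative to PLIER's ΔE. Your shortlist would fill with false skipping in overexpressed genes and false inclusion in underexpressed ones, and neither expression filters nor stricter significance thresholds would cure it.

1. Run `apt-probeset-summarize -a rma` on all 26 arrays with the chip's library files, giving the core probeset list to `-s`. Include `-a dabg` and the antigenomic background probes.
2. Run RMA again, giving the core meta-probeset file to `-m`, to obtain gene signals. Both runs apply background correction, quantile normalization and median polish to perfect-match probes. They return log2 values, so do not add an offset or take logs.
3. Mark an exon present in a group when its DABG p-value is under 0.05 in at least seven tumors or six normal samples, respectively.
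4. Retain exons that hybridize uniquely and are present in either group. Require each gene to have at least half its exons present in each group, and consider excluding genes below median expression.
5. Calculate exon minus gene signal in every sample and test tumor against normal, allowing for multiple testing. Negative SI suggests skipping in tumors.
6. Plot SI against ΔG and compute the correlation, which should sit near zero.
7. Count significant skipped and included exons separately in up-regulated and down-regulated genes. Anything from about 30:70 to 70:30 is ordinary. Roughly 90:10, flipping with gene direction, points to a summarization artifact.

If you are obliged to report PLIER too, run it with and without GC background subtraction, and distrust signals that rise sharply after subtraction.

Finally, test your twenty by RT-PCR. RMA removes this directional bias, but it has not been shown to pick individual events more accurately.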